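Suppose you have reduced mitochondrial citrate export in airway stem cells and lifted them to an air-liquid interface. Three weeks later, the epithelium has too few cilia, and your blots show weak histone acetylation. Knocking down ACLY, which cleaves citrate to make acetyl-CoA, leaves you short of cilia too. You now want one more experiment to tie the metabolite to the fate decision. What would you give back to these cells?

Give them citrate, and express SLC13A5 so that it can get in. Check uptake, and compare against the transporter alone. You should recover some of the cilia.

Many of you would have chosen acetate with extra ACSS2. That enzyme does raise total acetyl-CoA, but in these cells you should expect the pair to leave even fewer cilia. The source seems to matter, perhaps because the pools are separate. That explanation is unproven, so treat normal cells too, looking for harm from overexpression. Acetate can substitute in some other settings, but you must test each one.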